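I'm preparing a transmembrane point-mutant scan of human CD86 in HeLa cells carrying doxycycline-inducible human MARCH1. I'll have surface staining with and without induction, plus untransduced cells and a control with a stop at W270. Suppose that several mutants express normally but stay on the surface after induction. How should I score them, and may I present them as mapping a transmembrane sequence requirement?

Yes, you may. Resistant point mutants overstate a requirement when the ligase still downregulates a protein whose whole segment has been replaced, as the viral ligase MIR2 does with CD86. Your ligase is human MARCH1, which barely downregulates polyvaline CD86. For this pair the native transmembrane sequence is required, and you need no additional construct to say so.

Induce with 500 ng/ml doxycycline for two days, then take geometric mean fluorescence from the induced sample (P), the uninduced sample (M) and the untransduced cells (B). Score each variant as 1 − (log P − log B)/(log M − log B). Values near zero indicate resistance, and larger values indicate stronger downregulation.

Plot the scores by position, with wild type and your tailless control as reference lines. Show uninduced staining underneath so that readers can see that the resistant mutants reach the surface normally. Then report that MARCH1 depends on the CD86 transmembrane sequence, and use your well-expressed resistant mutants to mark the positions that matter.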